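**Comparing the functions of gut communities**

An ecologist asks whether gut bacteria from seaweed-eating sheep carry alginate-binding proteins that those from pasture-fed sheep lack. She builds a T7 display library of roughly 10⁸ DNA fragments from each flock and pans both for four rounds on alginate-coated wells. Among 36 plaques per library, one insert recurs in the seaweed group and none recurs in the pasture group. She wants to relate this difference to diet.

Before interpreting the difference, she must establish what her sampling could detect. Selection on glycans may enrich a binder only 10–15-fold per cycle. At 15-fold, four cycles lift a clone from 10⁻⁵ to about one third of the pool, but from 10⁻⁸ to only 0.05%. The probability of encountering fraction f among N plaques is 1−(1−f)^N, so she would miss the rarer clone about 98% of the time. Both flocks could carry binders.

She should set the cycle count by n = log(target odds/starting odds)/log(E), with odds equal to f/(1−f) and E the net gain per cycle. Bringing 10⁻⁸ to 10% requires six or seven cycles, so both libraries should continue to eight. Because the assumed gain is poorly established, she should also measure it using a known alginate binder diluted into insertless phage.

Recurring inserts then need sequencing and binding tests with purified protein. Even so, long selections favor a few sequences from abundant organisms and cannot prove absence. A dietary comparison should measure the confirmed genes directly in unselected DNA from individual sheep.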